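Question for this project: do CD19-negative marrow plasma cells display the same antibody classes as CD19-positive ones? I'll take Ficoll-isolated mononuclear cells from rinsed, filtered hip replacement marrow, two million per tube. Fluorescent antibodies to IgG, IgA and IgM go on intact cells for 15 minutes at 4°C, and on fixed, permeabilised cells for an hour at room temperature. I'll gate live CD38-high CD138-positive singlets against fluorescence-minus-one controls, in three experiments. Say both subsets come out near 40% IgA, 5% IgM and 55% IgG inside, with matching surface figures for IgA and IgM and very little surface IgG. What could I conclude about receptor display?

Antibodies cannot enter intact, live cells, and the cold limits internalisation, so the surface stain reports displayed immunoglobulin. Permeabilisation exposes the much larger store awaiting secretion, which identifies the class each cell makes. Comparing the two tells you which producers also carry a receptor.

Could the short, cold stain simply be missing membrane IgG? The reagent would have to recognise IgG inside the cell but fail on the membrane form, or the incubation would have to be inadequate. Membrane and secreted IgG share the constant domains that these reagents normally bind, and fifteen minutes on cold cells is a routine way to stain IgG memory B cells. Your intracellular result would show that the anti-IgG works, while surface IgA and IgM would show that the incubation is sufficient on these very plasma cells. A detection failure is therefore an unlikely explanation.

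You could conclude that CD19-negative and CD19-positive plasma cells have the same pattern of receptor display. In both, the matching percentages indicate that most or all IgA and IgM producers keep their immunoglobulin on the surface, whereas the IgG producers, roughly 55% of each subset, display little or none detectable by flow cytometry. Display therefore follows antibody class, and loss of CD19 does not bring loss of surface IgA or IgM. Whether those receptors signal equally well in the two subsets is a separate question for a stimulation experiment.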